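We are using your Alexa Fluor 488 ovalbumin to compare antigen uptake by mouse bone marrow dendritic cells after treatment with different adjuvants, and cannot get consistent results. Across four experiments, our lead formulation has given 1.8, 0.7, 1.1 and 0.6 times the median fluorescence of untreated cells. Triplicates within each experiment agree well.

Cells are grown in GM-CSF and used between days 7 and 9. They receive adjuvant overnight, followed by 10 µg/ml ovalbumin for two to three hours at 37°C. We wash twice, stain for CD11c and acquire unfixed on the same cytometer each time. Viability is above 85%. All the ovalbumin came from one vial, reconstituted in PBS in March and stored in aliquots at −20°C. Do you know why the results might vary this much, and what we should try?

The likeliest cause is variation in the cells' maturity between experiments. GM-CSF cultures change considerably between days 7 and 9, and dendritic cells reduce uptake as they mature. Adjuvants can briefly increase uptake and then suppress it, so overnight treatment can give either result. The CD11c gate also includes a variable proportion of macrophages, which take up ovalbumin avidly.

We suggest fixing the harvest day, seeding density, feeding schedule and GM-CSF lot. Compare adjuvant for one to two hours with overnight treatment, then pulse with 10 µg/ml ovalbumin for 20 to 30 minutes, since longer incubations also reflect processing. Stop with ice-cold buffer and subtract a matched 4°C control. Wash out the adjuvant first, as alum and cationic formulations can bind ovalbumin.

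Add MHC II, CD86, CD11b and CD115 to compare uptake within each subset. If ratios become consistent across three independent cultures, maturity or composition was probably responsible. If not, check the formulation's batch, age and mixing. Your existing raw medians may already help, since large swings in untreated cells would implicate the cultures.

The ovalbumin is a less likely cause, because deterioration should affect both groups similarly. Use a fresh, light-protected aliquot and spin it briefly to remove aggregates. If untreated signal has fallen steadily since March, compare it with a new vial.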